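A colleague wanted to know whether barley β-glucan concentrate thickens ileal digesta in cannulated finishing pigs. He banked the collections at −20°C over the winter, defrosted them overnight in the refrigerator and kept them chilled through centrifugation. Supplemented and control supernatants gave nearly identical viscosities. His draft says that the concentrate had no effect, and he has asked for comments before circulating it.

Remeasure every supernatant before and after 10 minutes at 80°C in a sealed tube, mixing and cooling it so that measurement temperature and shear rate match. Your chilled workflow risks a false negative, because freezing can conceal virtually all of β-glucan's thickening, probably through aggregation that survives defrosting. Heat the controls too, since their viscosity can roughly double, and subtract their heated value from the heated barley value. Present both readings, and describe the heated result as recoverable thickening capacity. Only fresh digesta can tell you how closely it reflects the gut.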